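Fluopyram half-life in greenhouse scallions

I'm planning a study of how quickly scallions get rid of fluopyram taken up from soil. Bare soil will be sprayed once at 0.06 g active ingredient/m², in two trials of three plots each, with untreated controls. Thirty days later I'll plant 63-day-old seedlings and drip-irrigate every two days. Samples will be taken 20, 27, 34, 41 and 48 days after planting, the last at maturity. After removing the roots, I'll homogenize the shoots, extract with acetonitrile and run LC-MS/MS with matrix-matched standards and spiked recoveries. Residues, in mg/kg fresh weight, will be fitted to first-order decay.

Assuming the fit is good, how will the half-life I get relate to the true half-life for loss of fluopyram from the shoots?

Let's write concentration as fluopyram mass divided by shoot mass. Reading its decline as loss assumes a single dose in a sample of roughly constant size, such as a sprayed, nearly full-grown fruit. Our scallions meet neither condition: they are growing, and their roots remain in treated soil.

We can write the apparent rate constant as the true loss constant, plus the relative growth rate, minus uptake per day as a fraction of the amount already in the shoot. How big is growth? If shoots gain roughly two- to fourfold over our 28 days, dilution alone gives a half-life of 28 to 14 days with no fluopyram lost at all. Fluopyram is barely volatile and is metabolized fairly slowly, and drip irrigation won't wash the leaves, so dilution could easily exceed real loss.

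Uptake pulls the other way. Fluopyram commonly persists in soil for months and travels upward in the xylem, so the thirty-day wait won't have removed the supply. If concentration halves while shoot mass triples, each shoot actually holds 50% more fluopyram. We could get an excellent first-order fit throughout that accumulation, and spiked recoveries wouldn't reveal the problem.

So, if concentrations fall, our half-life will most likely be shorter than the true one, perhaps much shorter, because it largely reflects growth. Strong continuing uptake could offset that, so it isn't a strict bound or something we can fix with one factor. We should report it as an apparent dissipation half-life, useful for predicting harvest residues under these conditions. Let's weigh and count the shoots at every sampling, plot micrograms per plant, and measure soil residues too. For true loss, we should move some exposed plants into clean soil and follow the amount per plant, measuring roots separately because they can keep feeding the shoots.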